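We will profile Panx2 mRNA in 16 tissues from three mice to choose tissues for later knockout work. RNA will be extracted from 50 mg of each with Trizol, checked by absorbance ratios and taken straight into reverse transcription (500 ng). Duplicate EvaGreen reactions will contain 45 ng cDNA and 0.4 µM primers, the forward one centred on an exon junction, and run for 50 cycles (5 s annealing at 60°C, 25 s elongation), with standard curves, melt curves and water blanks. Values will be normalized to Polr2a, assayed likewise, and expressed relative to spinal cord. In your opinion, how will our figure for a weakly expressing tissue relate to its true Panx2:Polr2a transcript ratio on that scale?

The weakly expressing tissues are where a small background would matter most. Trizol preparations usually carry some genomic DNA, absorbance ratios will not reveal it, and there is no DNase step, so it is reasonable to ask whether DNA could be counted as Panx2 transcript.

For that to happen, the primers would have to amplify the genomic locus with reasonable efficiency. The forward primer is centred on an exon junction, so its two halves are separated by an intron in genomic DNA. Each half offers only about ten matching bases, far too few to prime efficiently during five seconds at 60°C. The template is also scarce. If DNA made up 1% of the input, each reaction would hold roughly 150 copies of the locus, which would contribute almost nothing with such poor priming. An intronless copy of the gene could bypass the junction design, but there is no particular reason to suspect one here. The same design protects the Polr2a measurement.

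Running 50 cycles gives stray products more time to appear, but it does not shift the threshold cycle of a real product, and the melt curves and water blanks should identify late primer dimers. An input of 45 ng is ample for detecting a fairly rare transcript, and the standard curves supply the amplification efficiencies and usable range. Any constant difference in reverse transcription or detection between the two targets cancels when each tissue is expressed relative to spinal cord.

Your figure for a weakly expressing tissue should therefore be a fair estimate of its true Panx2:Polr2a ratio relative to spinal cord. It will have somewhat more scatter than the figures for strong expressers, but no meaningful inflation from genomic DNA, and you can use it to rank tissues for the knockout work.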